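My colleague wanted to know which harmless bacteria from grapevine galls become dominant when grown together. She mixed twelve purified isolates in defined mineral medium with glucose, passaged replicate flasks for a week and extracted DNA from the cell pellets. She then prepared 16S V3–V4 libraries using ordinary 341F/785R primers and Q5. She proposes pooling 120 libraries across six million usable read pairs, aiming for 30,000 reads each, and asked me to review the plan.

Her plan is sound. Trouble with these primers arises when DNA comes from plant tissue, whose chloroplast and mitochondrial genes can consume most reads. That situation calls for a reverse primer mismatching chloroplast at its 3′ end, with either a terminal phosphorothioate bond or non-proofreading Taq so that the mismatch survives. It also calls for a pilot, because the remedy has not behaved alike in every laboratory.

Her DNA, however, comes from purified isolates grown in defined medium. There are no host organelles to amplify and no deliberate mismatch for Q5 to remove. Changing the primer would gain nothing and could narrow bacterial coverage.

She can treat essentially all usable reads as bacterial. With a margin of 1.5 for uneven pooling, capacity is 6,000,000 / (30,000 × 1.5), or about 133 libraries. Her 120 fit, with room for an extraction blank, a no-template control and the starting mixture, which will show whether her isolates are recovered as expected. She should sequence the libraries as prepared.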